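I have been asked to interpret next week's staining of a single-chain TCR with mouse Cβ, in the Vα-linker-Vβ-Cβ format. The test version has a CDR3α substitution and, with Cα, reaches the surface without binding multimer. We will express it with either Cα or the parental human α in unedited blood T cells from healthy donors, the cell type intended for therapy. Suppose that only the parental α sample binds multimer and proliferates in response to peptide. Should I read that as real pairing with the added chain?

When would I distrust a positive result? I would be wary if it came from TCR-negative cells given only an α chain. That α has no other partner, and a full-length human β can remove most of its pairing with this type of construct. Rejecting a receptor on that basis could waste a usable one.

These, however, are unedited primary T cells. Their own β chains are already present, so whatever competition they offer is included in the reading. I have no missing rival to correct for.

The mutant cannot bind with Cα alone. Binding restored by the parental α therefore indicates that its Vα has replaced the tethered one, and proliferation shows that the hybrids function. This does not tell me about new specificities with other α chains, and responses to processed antigen may be much weaker than those to peptide, so I will measure those responses as well.

I would take the result at face value and report functional mispairing. The next move would be to add a Vα-linker disulfide and repeat the assay.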